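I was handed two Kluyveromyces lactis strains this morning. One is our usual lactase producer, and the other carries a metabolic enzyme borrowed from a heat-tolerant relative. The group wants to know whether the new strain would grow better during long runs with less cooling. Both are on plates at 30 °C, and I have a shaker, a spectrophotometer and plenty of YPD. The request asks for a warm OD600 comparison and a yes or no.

An answer delivered tomorrow could be a false no. Cells fresh from 30 °C may grow alike for a day or two even when one strain is better suited to sustained heat. Perhaps they are living on proteins and membranes built before the shift, although that explanation is untested. Diluting such material takes doublings, and I will gain little by trimming the early readings or letting a full flask sit. I need to book the shaker for at least a week of daily transfers.

First I will find a temperature that slows the parent without stopping it, and keep it within 0.5 °C. I cannot assume that the 40 °C used for baker's yeast suits this species.

I will grow five colonies of each strain separately at 30 °C, then start ten warm flasks with 20 mL of YPD at OD600 0.1 and 200 rpm. Every 24 hours I will read each flask and seed its successor at 0.1. The volume to carry over is 0.1 × final volume / measured OD600, so a reading of 2 would mean 1 mL into 19 mL of fresh medium. A duplicate set at 30 °C will tell me whether any advantage depends on heat.

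I am committing to seven passages, however dull the early ones look. I do not know the delay in this yeast, so I will plot every day and keep going if either strain is still trending.

My comparison window, fixed now, is the final three passages once densities are level. Those readings are related, so each lineage contributes one mean to a two-sided Welch's t-test.

I will believe a lead that holds across days and lineages. If one lineage leaps ahead, I will suspect a mutation and repeat with independent transformants. If the group wants an actual growth rate, I will record a curve in a late passage, since daily density also reflects lag and yield.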